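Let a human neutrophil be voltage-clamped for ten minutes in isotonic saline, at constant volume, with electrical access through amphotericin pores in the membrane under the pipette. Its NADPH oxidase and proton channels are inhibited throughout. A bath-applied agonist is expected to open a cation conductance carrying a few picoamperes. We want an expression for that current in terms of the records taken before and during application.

At a fixed voltage, the measured current is

I = I(leak) + I(cation) + I(anion).

With stable leak, subtracting the earlier record gives

ΔI = ΔI(cation) + ΔI(anion).

After conventional break-in, the last term grows for minutes as the neutrophil's swelling-activated conductance develops. Even gluconate carries it, so subtraction would misstate a small signal.

Here the patch is perforated and the cell does not swell. The anion current therefore stays essentially absent, leaving

ΔI(cation) = I(during) − I(before).

Use this ordinary subtraction, with no anion channel blocker.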